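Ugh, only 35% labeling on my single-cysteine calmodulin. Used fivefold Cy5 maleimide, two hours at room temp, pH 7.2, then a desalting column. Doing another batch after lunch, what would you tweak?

I'd first make sure the cysteine is reduced, since disulfide-linked dimers won't label. Treat with 5 mM DTT for 30 minutes, then desalt thoroughly into degassed 50 mM HEPES, 100 mM KCl, pH 7.2, and add dye immediately. Leftover thiol consumes maleimide, so use two spin columns in succession. TCEP can interfere too, and if any reductant was present last time, that may be your whole explanation.

The next suspect is hydrolyzed dye. Dissolve a fresh aliquot in anhydrous DMSO, letting the tube warm before opening. Add a tenfold excess to 50 to 100 µM protein, keeping DMSO below about 5%, and give it two hours at room temperature in the dark. Your pH is fine, and going much above 7.5 encourages lysine labeling. Quench with DTT before desalting.

Before lunch, though, check that the 35% is real. Mammalian calmodulin has no tryptophan and an extinction coefficient of only about 3,000 per molar per centimeter near 280 nm, against 250,000 for Cy5 at its peak. The dye can therefore dominate A280, and a small error in the correction factor, or a little nucleic acid, badly skews the ratio. Measure protein by band intensity on a Coomassie gel against your unlabeled stock instead.

The quickest way to separate the chemical causes is an Ellman's assay on the freshly desalted protein. Well under one thiol per protein suggests oxidation or poor access, well over one means reductant carryover, and about one says the protein is ready, leaving the dye as the suspect.

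If labeling stays low, the site may be partly buried. Calcium changes which residues are exposed, so try small parallel reactions with 1 mM calcium chloride or 2 mM EGTA, and leave some overnight at 4 °C with a second dose of dye. As a fallback, label in 6 M guanidinium chloride, since calmodulin refolds readily.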